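"Just an acidity artefact," you might say, when a chloride channel blocker makes a neuron's fluorescent sensor report more chloride. Yet the rise can be real. The blocker depolarizes the cell, and that probably pulls chloride in by routes still open. You meant to close one door, and you changed the flow through the others. Any system of linked pathways can surprise you this way.

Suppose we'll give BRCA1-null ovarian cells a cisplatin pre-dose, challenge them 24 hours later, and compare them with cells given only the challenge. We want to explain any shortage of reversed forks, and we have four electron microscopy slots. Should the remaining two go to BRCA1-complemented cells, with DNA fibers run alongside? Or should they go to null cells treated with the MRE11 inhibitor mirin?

Notice that the second design puts a blocker at a branch point, where interfering with one outcome can redistribute the rest. A stalled fork can reverse, or it can reprime and leave a gap, and pre-dosing favours repriming. The door we mean to close is degradation. But mirin also cuts the fraction of visibly gapped forks, and may increase the flow into reversal. We'd call those extra forks rescued, and overestimate how many normally form and perish.

So take the first design. Mirin isn't a neutral test, since it can bring reversal back whether forks were degraded or seldom reversed. Complemented cells protect their reversed forks unaided, letting you see whether pre-dosing lowers formation. Replicate enough to catch a modest fall, and score internal gaps as you go. The fibers tell you separately about extensive degradation, and the challenge alone should shorten tracts in null cells by roughly 30%. If pre-dosing abolishes that shortening, adds gaps and reduces reversal in complemented cells, your evidence favours suppressed formation.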